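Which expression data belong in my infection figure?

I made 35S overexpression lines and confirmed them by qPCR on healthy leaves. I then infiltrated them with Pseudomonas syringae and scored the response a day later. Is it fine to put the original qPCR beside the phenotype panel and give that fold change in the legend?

Best answer: Measure it again in infiltrated leaves at your scoring time. Healthy leaves can mislead in either direction, because 35S output may decrease, stay level or increase within a day. Findings vary between labs for unexplained reasons, so check your construct. Infection can also induce the native gene until your transcript advantage vanishes.

Assay total transcript and protein in at least two lines, using infection-stable references. Report infected transgenic divided by infected wild type as overexpression, and infected transgenic divided by time-matched mock transgenic as retention.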